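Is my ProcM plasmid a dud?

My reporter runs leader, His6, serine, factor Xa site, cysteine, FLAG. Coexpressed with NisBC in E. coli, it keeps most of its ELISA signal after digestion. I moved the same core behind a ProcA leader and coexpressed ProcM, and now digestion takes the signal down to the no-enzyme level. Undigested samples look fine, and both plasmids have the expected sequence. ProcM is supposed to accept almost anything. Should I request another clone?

Keep the clone for now and change FLAG to HA. ProcM's reputation comes from the variety of natural cores it handles, and that tolerance need not cover an epitope tag. Your tags sit downstream of the leader, so they are substrate too. FLAG is acidic and highly charged, and it can be acceptable to NisBC while leaving a healthy ProcM with no cyclic product. The more neutral HA can restore the ring.

Leave His6, the leader and the ring alone so that you test only one change. Run the HA and FLAG constructs together, each with a no-ProcM control, using the appropriate detection antibody. Score each as 100 × digested signal / mock-digested signal. A real rescue should disappear when either ring residue becomes alanine.

If HA also stays at background, give ProcM a natural substrate and look for a loss of 18 Da per dehydration. Ring closure adds no further mass shift, so it needs fragmentation to confirm.

Charge is a plausible but unproven explanation, and it is unclear whether FLAG interferes with dehydration or closure.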